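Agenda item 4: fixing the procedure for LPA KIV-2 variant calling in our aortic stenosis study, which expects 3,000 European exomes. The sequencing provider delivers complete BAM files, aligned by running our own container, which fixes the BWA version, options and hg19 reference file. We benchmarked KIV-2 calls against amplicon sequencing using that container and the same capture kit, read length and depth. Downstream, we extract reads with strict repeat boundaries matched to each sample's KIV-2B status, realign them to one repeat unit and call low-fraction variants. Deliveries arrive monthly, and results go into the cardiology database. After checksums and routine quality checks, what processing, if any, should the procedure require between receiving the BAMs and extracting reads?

What worries me about KIV-2 is that its copies are nearly identical, so where a read lands depends heavily on the aligner and reference. Strict extraction boundaries inherit that dependence. If the provider placed reads differently from our benchmark, I could lose true repeat reads or admit homologous ones, and either would distort low-fraction calls. That would justify going back to FASTQ and realigning. But the provider runs our own container, with the same BWA version, options and hg19 file, so I would be repeating the computation that produced these BAMs. Ties between equivalent copies might break differently, but those reads are collapsed onto one unit anyway.

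Could reads be missing before we ever see them? A delivery trimmed to capture targets or filtered on mapping quality would be damaging, since many informative reads here have a mapping quality of zero. These are complete BAMs, though, and checksums cover corruption in transfer. Capture bias and sensitivity at low allele fractions also matter, but the amplicon comparison used the same kit, read length and depth, so it already reflects them.

Then I wonder about KIV-2B, whose similarity to neighboring kringle sequence can create false variants. The boundaries are already matched to each sample's status, and nothing done to the BAM beforehand would improve on that. Monthly delivery could ordinarily let software drift in, but the container fixes the software, and routine quality checks will show a poor sequencing batch. Adding recalibration or another filter at this point would only move us away from the workflow we validated.

I would require no additional processing. Once checksums and routine quality checks pass, extract reads directly from the delivered BAMs and continue with the benchmarked pipeline. I am confident in this, because the production files are generated the same way as the validation files.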